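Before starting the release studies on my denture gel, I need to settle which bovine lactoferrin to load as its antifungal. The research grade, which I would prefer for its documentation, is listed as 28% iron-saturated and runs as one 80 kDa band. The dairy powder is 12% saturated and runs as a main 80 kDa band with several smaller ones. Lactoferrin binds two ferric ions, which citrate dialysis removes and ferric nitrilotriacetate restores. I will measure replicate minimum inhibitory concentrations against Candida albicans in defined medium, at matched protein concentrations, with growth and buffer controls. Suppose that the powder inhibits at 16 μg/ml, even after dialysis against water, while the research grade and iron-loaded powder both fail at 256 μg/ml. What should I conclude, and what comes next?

The tempting reading is that the powder works by withholding iron and the research grade is too saturated to do so. Binding capacity does not support this. The preparations have 88% and 72% of their sites empty, so the powder inhibits with about 0.35 μM of free sites while the research grade fails with about 4.6 μM, thirteen times as many.

Saturation could still act in another way. The research grade brings about 1.8 μM of bound iron at the top dose, and its ratio of filled to empty sites is nearly three times the powder's. If the protein buffers free iron, that ratio sets the level, and adding more protein barely lowers it. A growth threshold between the two ratios is possible, although it would have to fall in a fairly narrow window.

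The products also differ in what accompanies the protein. Salts and small preservatives are unlikely causes because activity survives dialysis. The smaller bands remain candidates, since material of that size can stay inside the tubing. They could be other milk proteins or lactoferrin fragments, and it is established knowledge that cleavage of lactoferrin can release potent antifungal peptides.

Failure of the iron-loaded powder might seem to exclude those candidates. However, loading treats the whole mixture, and the added iron could alter a fragment or help Candida tolerate its attack. It shows that the treatment abolishes inhibition without identifying the inhibitor.

The surviving explanations predict different results once saturation is equal. The next experiment is therefore to dialyse both products against citrate, exchange them into the same buffer, confirm similarly low saturation and repeat the inhibition assay. If the research grade becomes comparably potent, it can be loaded in that depleted form. If the gap persists, the powder should be separated by size to find which fraction carries the activity.

On present evidence, a smaller component is the likelier explanation, though only moderately so. Release studies should wait for this comparison, because they might otherwise track an 80 kDa protein that is not the antifungal.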